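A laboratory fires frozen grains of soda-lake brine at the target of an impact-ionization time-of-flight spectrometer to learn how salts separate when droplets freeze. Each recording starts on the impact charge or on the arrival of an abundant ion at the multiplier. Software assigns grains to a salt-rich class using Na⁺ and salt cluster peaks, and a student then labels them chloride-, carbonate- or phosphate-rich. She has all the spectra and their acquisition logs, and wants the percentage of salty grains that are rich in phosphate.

**1. Why might dividing the phosphate count by the whole salt-rich count mislead her?**

A recording started by an ion omits that ion and everything lighter. In salty grains, the ion is usually Na⁺ at 23 u. Chloride- and carbonate-rich grains can still enter the class through their cluster peaks, but phosphate-rich grains lack those clusters and may be filed elsewhere. Her denominator would then draw on both trigger modes and her numerator on only one. Selecting strong spectra that cover 125, 165 and 187 u would not help, since the loss is at low mass.

**2. What should she calculate?**

She should establish each spectrum's mode from the logs, or from the presence of the early lines, and tabulate subtype against mode. Next she needs f, the impact-triggered share of the salt-rich class. If all k phosphate spectra are impact-triggered, the probability of that happening by chance is f^k. If only most are, she uses the binomial tail.

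A strong association calls for the step that matters most, which is to count only impact-triggered spectra in both numerator and denominator. With k phosphate members among N such salt-rich spectra, p = k/N and the standard error is √[p(1−p)/N]. Small counts need an exact binomial interval. She should recount the other subtypes in the same subset for any ratios, give the unrestricted fraction as a conservative low estimate, and see whether her conclusions hold at that value.

**3. How large is the effect, and how can she check it?**

If a third of the class is impact-triggered and phosphate appears only there, its share triples. She must measure her own factor, because the explanation rests on few events and has not been tested directly. She can crop impact-triggered spectra just after Na⁺ and reclassify them, then search ion-triggered spectra outside the class for phosphate. If all subtypes are recognized equally well in both modes, no restriction is needed. If phosphate grains trigger on impact more readily than the others, restricting overcorrects.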